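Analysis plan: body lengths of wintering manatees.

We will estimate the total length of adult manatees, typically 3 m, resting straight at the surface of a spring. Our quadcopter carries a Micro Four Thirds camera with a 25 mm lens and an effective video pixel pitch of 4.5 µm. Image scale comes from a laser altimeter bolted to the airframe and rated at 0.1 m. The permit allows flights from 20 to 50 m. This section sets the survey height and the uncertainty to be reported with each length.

Common practice is to fly low for the sharpest outline, but this magnifies the effect of height error. Length equals pixel count × pixel pitch × height / focal length. Tilt and faulty returns over water can make effective height error about 0.3–0.4 m despite the rating. That is nearly 2% of length at 20 m, far more than a few misplaced pixels contribute. We will therefore adopt 45 m provisionally and refine it in five steps.

1. We will calibrate the lens and film a floating 3 m target at 20, 30, 40 and 50 m. Each replicate will be a separate hover, since neighbouring frames can share the same height error. Laser readings will be corrected for tilt, and spurious values smoothed out.

2. At each height, we will calculate the mean and standard deviation of (measured − true)/true. Repeated marking of the same images will give the marking error k in pixels.

3. We will fit CV² = (s/H)² + (kpH/(fL))² + c², where CV is that standard deviation, H is height, p is pixel pitch, f is focal length and L is target length, with all lengths in metres. Effective height error s and height-independent variation c will both be estimated from these flights.

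4. We will survey near H = √(Lfs/(kp)), staying within 20–50 m. For illustration, k = 3 and s = 0.35 m give 44 m, whereas the rating would suggest only 24 m.

5. New flights will establish the bias and spread to report, and confirm that the snout and tail edge remain visible.

We expect roughly half the scatter obtainable at 20 m, with little change in mean accuracy. This expectation comes from sparse evidence on dolphins. Curved postures or indistinct tails would reduce the benefit, so we will also check repeatability on recognisable manatees.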